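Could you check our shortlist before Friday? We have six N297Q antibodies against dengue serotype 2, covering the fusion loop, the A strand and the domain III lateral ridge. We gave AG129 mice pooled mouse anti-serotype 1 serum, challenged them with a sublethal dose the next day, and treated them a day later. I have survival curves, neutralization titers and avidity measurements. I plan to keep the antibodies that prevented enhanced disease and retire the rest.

That shortlist could discard antibodies that protect against human serum. Treatment appears to involve outcompeting the enhancing antibodies, and mice make a different repertoire from people.

Obtain primary-infection sera from at least two donors infected with other serotypes. On K562 cells, at each serum's peak enhancing dilution, divide infection with candidate by infection without it. Across epitopes, low ratios track protection better than neutralization or avidity does. Pilot those sera in mice, retest all six candidates, and eliminate on that survival. The evidence is thin, so check agreement donor by donor.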